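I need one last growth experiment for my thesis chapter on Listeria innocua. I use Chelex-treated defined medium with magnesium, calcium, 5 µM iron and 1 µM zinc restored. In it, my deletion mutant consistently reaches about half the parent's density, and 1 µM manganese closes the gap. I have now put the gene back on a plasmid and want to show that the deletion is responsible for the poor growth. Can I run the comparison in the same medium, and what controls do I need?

Yes, keep your medium. Leaving out only manganese is risky when you are searching for sensitive mutants, because restored iron can rescue them and make them look normal. Your mutant already shows a clear, repeatable defect with 5 µM iron present, so iron is not hiding the phenotype you need to complement.

1. Use three strains: the parent with empty vector, the mutant with empty vector, and the mutant carrying the gene. Keep plasmid selection identical.
2. Preculture independent colonies overnight in your usual medium without manganese.
3. Dilute 1:100 into that medium with and without 1 µM manganese, and include uninoculated blanks.
4. Before the plateau, calculate R = strain growth / parent growth for each condition from blank-corrected optical density.

Complementation succeeds if, without manganese, the empty-vector mutant stays near one half while the strain carrying the gene approaches one. With manganese, all three should grow similarly. If the gene fails to restore growth, check its expression, then look for effects on neighboring genes or a second mutation.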